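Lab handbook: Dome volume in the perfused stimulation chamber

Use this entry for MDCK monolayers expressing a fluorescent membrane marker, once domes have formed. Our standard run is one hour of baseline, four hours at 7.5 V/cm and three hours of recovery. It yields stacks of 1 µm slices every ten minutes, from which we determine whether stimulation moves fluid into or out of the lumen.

1. Stall migration by titrating LY294002 on flat monolayers in the field, beginning around 25 µM. This step matters most, because a migrating sheet can turn dome inflation into deflation. Doubling the dose can reverse migration, and blebbistatin is unsuitable because it relaxes the wall.

2. Peel off silicone stencils, preincubate for one hour and match the dose in the perfusate. Silicone can absorb the inhibitor and weaken the stall.

3. Run field and sham with and without inhibitor, since the drug could itself change transport.

4. Measure velocity around every dome, because some patches may keep moving. Derive one cutoff from sham motion before viewing volumes, and use it in all groups. Estimate transport only from stationary regions and log the others separately.

5. Divide each volume by its baseline to allow for size differences, then compare with treated shams. Expect filling, even though the basal surface faces inward.

6. Plot volume change against local speed, looking for inflation as speed drops. Report direction only, because this approach rests on a single cell line and inhibitor.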